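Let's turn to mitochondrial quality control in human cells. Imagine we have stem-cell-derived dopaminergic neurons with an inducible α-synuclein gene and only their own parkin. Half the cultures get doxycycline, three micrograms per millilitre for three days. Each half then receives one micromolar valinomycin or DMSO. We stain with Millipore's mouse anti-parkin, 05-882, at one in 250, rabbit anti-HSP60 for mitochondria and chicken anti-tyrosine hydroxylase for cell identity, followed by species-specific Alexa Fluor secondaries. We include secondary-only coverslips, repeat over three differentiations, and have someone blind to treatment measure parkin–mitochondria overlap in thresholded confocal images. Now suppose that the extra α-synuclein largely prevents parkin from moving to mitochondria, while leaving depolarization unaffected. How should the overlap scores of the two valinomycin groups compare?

We should see lower overlap in the induced neurons. In uninduced cultures, valinomycin should raise the score above its DMSO baseline, whereas in induced cultures the score should stay much nearer its own baseline.

Valinomycin carries potassium across the inner mitochondrial membrane and collapses the potential. PINK1 then accumulates on the outer membrane and phosphorylates ubiquitin, which draws parkin from the cytosol. In our tyrosine hydroxylase-positive cells, more of the parkin signal therefore coincides with HSP60. We have supposed that extra α-synuclein largely blocks this movement, so in the induced neurons parkin remains mostly diffuse, even though their mitochondria are just as depolarized.

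We might wonder whether the antibody could recognize something else on damaged mitochondria, since endogenous parkin is scarce and our secondary-only coverslips say nothing about the primary's specificity. What would it take to change our prediction? Ordinary off-target staining would occur in both groups, raising the floor and narrowing the contrast without reversing it. To erase the difference, a cross-reacting protein would have to be bright enough on depolarized mitochondria to swamp the real parkin signal. The obvious candidate is the accumulating ubiquitin, because parkin has a ubiquitin-like domain at its N-terminus. But this monoclonal, PRK8, recognizes the opposite end of parkin, so we have no particular reason to expect that reaction. And because depolarization is equal, anything bound simply as a result of it would be shared by the two groups.

We should not expect the induced score to reach zero, because diffuse parkin overlaps mitochondria by chance in a crowded cell body. Nor should we expect the dramatic redistribution seen with overexpressed parkin. Across our three differentiations, we are looking for a modest valinomycin-induced rise in the uninduced neurons that is largely missing when α-synuclein is switched on.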